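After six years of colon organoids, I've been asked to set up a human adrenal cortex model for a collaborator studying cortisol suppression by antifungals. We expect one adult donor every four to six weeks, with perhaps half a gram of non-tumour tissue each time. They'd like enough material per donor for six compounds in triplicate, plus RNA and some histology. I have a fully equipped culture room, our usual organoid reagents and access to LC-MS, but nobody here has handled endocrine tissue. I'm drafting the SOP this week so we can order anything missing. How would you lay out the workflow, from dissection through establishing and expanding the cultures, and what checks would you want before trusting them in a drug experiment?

I'd build the SOP around matrix-free suspension, dosing primary aggregates within two weeks and expanding briefly for extra material. Adult cortex doesn't renew in culture like colon. Its cells self-assemble, and in Matrigel domes they tend to grow adherently and get lost at passaging. Order ACTH(1-24), forskolin, collagenase I, DNase I, FGF2, FGF7, FGF10, ultra-low attachment plates and labelled steroid standards.

Record the diagnosis and medications, since cortisol excess suppresses the adjacent cortex. Collect on ice and process that day, removing fat and medulla and saving pieces for RNA and histology. Mince and digest in 2 mg/mL collagenase with 0.1 mg/mL DNase for 30 to 60 minutes at 37°C. Strain at 100 µm and spin at 300 × g, checking for floating lipid-rich cells.

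For assays, seed 10,000 cells per U-bottom well in advanced DMEM/F-12 with 2 to 5% FBS and antibiotics, adding 10 µM Y-27632 for two days. Omit amphotericin throughout, and keep B27, which contains steroids, out of assay medium. Six compounds at five concentrations in triplicate, plus controls, RNA and histology, need about 1.5 million cells. That's plausible, but let the first donor establish yield.

For expansion, seed 30,000 cells per well in low-adhesion 24-well plates. Use your colon basal medium with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01, 5 µM Y-27632 and, in ng/mL, WNT3A (200), R-spondin1 (500), EGF (50), FGF2 (50), FGF7 (25) and FGF10 (100). Feed every three days, retaining the floating aggregates. Growth drops after about passage three, so harvest by then, checking yield and function at every passage. Other matrices might work, but test them on spare cells.

Before trusting them, I'd want SF-1, CYP17A1 and CYP11B1 staining, little chromogranin A or fibroblast overgrowth, and no mycoplasma. Reasonable starting criteria are at least a doubling of cortisol with 10 nM ACTH, replicate CVs below 20%, and clear suppression by 10 µM ketoconazole without loss of viability.

Around day five to seven, wash, pretreat for an hour, then add ACTH with drug for 24 hours in serum-free medium, keeping DMSO at 0.1%. Collecting each well's output beforehand helps correct for aggregate size. Measure cortisol, cortisone, 11-deoxycortisol, 17-hydroxyprogesterone, progesterone and androstenedione, as precursor patterns locate the block. Check drug concentrations too, because lipophilic azoles stick to plastic.

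Use at least three donors as your biological replicates. Find dose ranges in H295R with forskolin to save tissue, and fall back on fresh monolayers if aggregation is unreliable.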